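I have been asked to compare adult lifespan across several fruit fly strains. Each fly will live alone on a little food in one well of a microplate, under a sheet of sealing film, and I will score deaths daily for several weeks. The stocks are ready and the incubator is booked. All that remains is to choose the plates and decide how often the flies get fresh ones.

The usual plan is weekly replacement, with big wells against drying, but that guards against the wrong hazard. Sealed wells collect condensation, and the droplets appear to kill flies. Some strains cope and others die early, so I could mistake accidents for faster ageing. Bigger wells won't help and may harm old flies.

I'll use 96-well plates and move every strain to fresh ones every 2–3 days, which improves survival in sensitive strains. Water isn't a proven cause, so I'll also note droplets and any wet or stuck bodies.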